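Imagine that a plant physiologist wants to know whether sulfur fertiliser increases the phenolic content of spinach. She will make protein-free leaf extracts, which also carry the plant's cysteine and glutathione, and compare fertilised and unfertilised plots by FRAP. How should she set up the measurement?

FRAP signals from phenols and small thiols do not simply add. With pure compounds, a twofold thiol excess roughly doubles the phenol's response, exceptionally almost quintupling it, conceivably through quinone addition and redox cycling. A thiol-only blank misses this, so extra thiol could masquerade as extra phenolics.

Whether spinach follows suit is a question for a cysteine spike. If extract plus cysteine overshoots their separate readings by more than a tenth, she needs CUPRAC for totals or masking for phenolics. Wanting phenolics, she should then add toxic mercury(II) acetate before the reagent, 2.5 moles per mole of thiol, and confirm by respiking.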